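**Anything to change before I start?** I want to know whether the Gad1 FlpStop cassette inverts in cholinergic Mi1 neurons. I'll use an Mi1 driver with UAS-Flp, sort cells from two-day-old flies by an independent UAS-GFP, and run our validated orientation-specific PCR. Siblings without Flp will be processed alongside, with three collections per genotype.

**Best answer:** Inversion without Flp is the obvious concern, and your siblings cover it. A reporter cassette inside an unused gene also catches the eye, because assays that need a downstream response lose real positives. A phage, for example, can multiply without spreading well enough to form a plaque.

Indeed, the Gad1 allele gives no red Mi1 cells despite GAL4 and Flp, probably because its reporter is silenced with the host gene. Someone counting red cells could wrongly condemn the stock.

That error requires the measurement to depend on tdTomato expression, and yours doesn't. You select cells with a separate marker and read the DNA itself, which amplifies whether or not it was transcribed. Run it as written, and take an inverted-orientation product found only with Flp as evidence of inversion.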